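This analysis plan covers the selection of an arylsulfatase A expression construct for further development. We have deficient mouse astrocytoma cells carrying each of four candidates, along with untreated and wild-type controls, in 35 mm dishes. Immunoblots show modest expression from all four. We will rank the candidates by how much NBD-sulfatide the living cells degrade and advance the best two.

The ranking depends on detecting small amounts of product. Albumin loading supplies little substrate, and cell extracts miss most products because they are exported. We will therefore deliver the anionic lipid with cationic FuGENE HD and measure turnover in the chase medium.

For each subconfluent dish, we will dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add this to phenol red-free medium. After 6 hours at 37 °C, cells will be washed and chased for 18 hours.

Chase medium will be applied to conditioned C18 columns, washed with 4 mM hydrochloric acid, eluted with chloroform/methanol (1:1), and dried. Redissolved lipids will undergo thin-layer chromatography in chloroform/methanol/acetic acid (190:9:1) beside NBD standards, with scanning at 473 nm excitation and 537 nm emission. Constructs will be ranked by released galactosylceramide plus fatty acid above the untreated control. Fatty acid alone will not establish correction.

We expect three to four times the uptake achieved with albumin. Because the evidence is limited, a pilot will compare viability and uptake per milligram of protein, and microscopy will confirm internalization.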